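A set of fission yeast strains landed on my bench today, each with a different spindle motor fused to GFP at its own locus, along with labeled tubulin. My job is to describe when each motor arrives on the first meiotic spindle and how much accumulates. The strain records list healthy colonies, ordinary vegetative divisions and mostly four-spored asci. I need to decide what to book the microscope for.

The natural first move is to accept those records and film only the GFP zygotes. But faulty spindles often still deliver four spores, and a fusion that suffices for mitosis can fall short in meiosis I. I should expect a partial mutant phenotype there. Pkl1-3×GFP, for instance, can look clean in rich medium yet give anaphase protrusions in essentially every meiosis I, after a prolonged metaphase with a short spindle.

So I need the untagged parent with the same tubulin label. I will film it and each fusion in rich-medium mitosis, mating-medium mitosis and meiosis I, every minute through breakdown. Vegetative cells on the mating pad will tell me what the medium alone does.

I will score each motor's known mutant defects by eye, since length traces miss protrusions. Then I will compare duration, length, speed and defect frequency within assembly, metaphase and anaphase. Only phases matching the parent get a GFP-to-tubulin measurement, and the others need another tag. Constructs differ, so each strain gets its own check.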